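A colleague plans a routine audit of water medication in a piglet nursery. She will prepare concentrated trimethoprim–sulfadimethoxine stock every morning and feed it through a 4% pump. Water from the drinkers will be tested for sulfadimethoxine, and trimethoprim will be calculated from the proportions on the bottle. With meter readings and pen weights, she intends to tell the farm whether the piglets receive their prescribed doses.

The audit needs a trimethoprim assay too. With one liquid product in one lamb watering system, most trimethoprim can go missing while sulfadimethoxine stays near target. Its extent in piggeries is unsettled, but her calculation would conceal any such loss.

She should sample several drinkers before every stock renewal, then after 1, 4, 8 and 12 hours. She should compare each drug with its own target and calculate doses from measured concentrations, intake and weight. Approve the plan once both drugs are on the laboratory request.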